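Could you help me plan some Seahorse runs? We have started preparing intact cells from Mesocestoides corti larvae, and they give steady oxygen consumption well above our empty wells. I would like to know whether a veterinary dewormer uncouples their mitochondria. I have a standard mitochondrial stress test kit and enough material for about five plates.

The standard analysis subtracts whatever survives rotenone plus antimycin A, which misleads if those drugs fail to block respiration. Limited evidence suggests that intact Echinococcus multilocularis germinal layer cells ignore them while still responding to uncouplers. Your species may differ, so first test the pair against vehicle, verifying the stocks on mammalian cells. If consumption drops to a plateau, subtract normally. If it stays unchanged, omit the subtraction and calculate (after − before) / before across each well's dewormer injection, following oligomycin. Include DMSO and FCCP wells, and confirm depolarization with TMRE.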